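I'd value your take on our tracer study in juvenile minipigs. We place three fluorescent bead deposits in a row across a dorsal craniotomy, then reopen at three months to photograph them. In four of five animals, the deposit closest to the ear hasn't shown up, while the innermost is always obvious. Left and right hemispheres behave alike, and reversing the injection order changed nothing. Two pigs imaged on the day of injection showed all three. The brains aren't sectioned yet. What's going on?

Most likely, the outer deposit is still there but hidden beneath the lateral bone edge. A juvenile minipig's skull thickens and remodels while its brain changes little in size, so lateral cortex can become covered while medial cortex stays in view. New bone can narrow the opening too. Your day-zero images and reversed order argue against failed delivery, and beads normally persist much longer than this.

I'd check in this order:

1. Compare injection and reopening photographs, aligning on vessels and sulci. If those landmarks have moved toward the lateral rim, that supports displacement. If the opening is simply smaller, suspect bone ingrowth.
2. Before sectioning, photograph the whole exposed hemisphere under fluorescence with the dura removed. If the skull is still on, mark the craniotomy outline first, then extend it laterally. Follow the line of the visible deposits outward, using the successful animal as a comparison.
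3. If the site was inside the opening, look for overlying scar or a deposit buried in a sulcus. Inspect the removed dura for beads as well.
4. If it remains missing, cut serial coronal sections extending well beyond the predicted site. Use frozen or vibratome sections, since solvents can destroy latex bead fluorescence.

For the next cohort, run the row front to back in the medial half of the opening, clear of the sagittal sinus and its veins. If your targets are fixed, position the craniotomy to leave a wider lateral margin. The margin needed is uncertain and may vary with breed, age and site, so photograph each deposit against its vessels and record its distance from the rim at both surgeries. Don't exclude these four animals yet, as their tracing may be perfectly usable.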